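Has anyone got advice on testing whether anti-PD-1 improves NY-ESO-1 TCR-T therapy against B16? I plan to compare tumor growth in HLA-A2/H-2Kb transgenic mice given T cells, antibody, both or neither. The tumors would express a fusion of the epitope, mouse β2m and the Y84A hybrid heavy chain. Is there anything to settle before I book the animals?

Any antigen-specific benefit begins with transferred T cells recognizing the tumor. On B16, your trimer, or its disulfide-trap equivalent, gets no response from T cells that readily kill pulsed targets, so anti-PD-1 could misleadingly appear to add nothing to them.

Switch to the working combination of human β2m leader, human β2m, native Y84 and H74L. Test killing in culture beside peptide-pulsed B16 expressing the untethered hybrid, with both pretreated with IFN-γ. If only pulsed cells die specifically, suspect the construct before the TCR. Book the mice after confirming recognition.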